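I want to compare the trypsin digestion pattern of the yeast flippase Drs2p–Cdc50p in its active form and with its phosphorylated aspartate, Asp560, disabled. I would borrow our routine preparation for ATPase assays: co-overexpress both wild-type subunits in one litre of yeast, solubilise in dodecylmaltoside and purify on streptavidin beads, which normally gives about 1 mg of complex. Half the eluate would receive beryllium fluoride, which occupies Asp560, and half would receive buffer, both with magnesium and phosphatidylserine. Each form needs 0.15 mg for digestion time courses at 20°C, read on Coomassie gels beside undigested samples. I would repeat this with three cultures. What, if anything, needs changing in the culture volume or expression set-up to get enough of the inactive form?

Let's see what has to be true for you to have enough. The inactive form is made after purification, by adding beryllium fluoride to wild-type protein, so the yeast never have to express a disabled pump. Poor expression or assembly, which might trouble an Asp560 mutant, can't arise, and your routine yield applies. Half of 1 mg is 0.5 mg per form against a need of 0.15 mg. Even a culture giving half the usual yield would leave 0.1 mg spare per form for undigested lanes and handling losses.

Then does that half really become inhibited? Beryllium fluoride mimics phosphate at the aspartate and needs magnesium, which you supply. The complex amounts to only a few nanomoles, so ordinary inhibitor concentrations give a large excess. Binding is reversible, but you describe no step that would wash it out. Trypsin uses neither a phosphorylated intermediate nor magnesium, so I wouldn't expect it to be inhibited too, and splitting one eluate matches the detergent and lipid.

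The thing I'm taking most on trust is the word "active". Full-length Drs2p is autoinhibited and needs PI4P as well as phosphatidylserine for substantial turnover, so the buffer half may be functional but largely resting. Without ATP it won't be cycling anyway. Your gels will therefore compare the unphosphorylated enzyme with one trapped in an E2P-like state. That is still a comparison of free and blocked Asp560, and it takes no extra protein.

So nothing needs changing in the culture volume or expression set-up. Grow one litre for each of the three replicates and split each eluate as planned.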